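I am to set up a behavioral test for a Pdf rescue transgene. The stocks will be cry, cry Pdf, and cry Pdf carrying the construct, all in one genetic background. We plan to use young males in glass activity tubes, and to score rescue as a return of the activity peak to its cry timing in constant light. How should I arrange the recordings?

Rescue means closing a gap, and I am assuming that the gap is a fixed property of the mutant. But a defect measured under continuous stimulation may vary with the dose. Agreement with the control at one dose could just mark the place where two different response curves meet.

My stimulus is the lamp, which these flies see even without CRY. The cry peak hardly moves with brightness, but the cry Pdf peak comes hours later than it in dim light and hours earlier in bright light. The reason is unknown. At some intermediate setting, unrescued flies might resemble controls, and I could credit a useless construct. Nor could I say whether I was correcting a delay or an advance.

So all three stocks will run at 30, 300 and 1,000 lux, about 30 flies per combination, with the meter held at the tubes and with entrainment and temperature matched. I'll fit peaks on day two, while the double mutants still have a usable rhythm, and continue to day nine for period and rhythmicity. Since runs can differ by two or three hours, I'll do the series twice. A full rescue should keep the peak near the cry value at all three intensities, while the unrescued flies change sides.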